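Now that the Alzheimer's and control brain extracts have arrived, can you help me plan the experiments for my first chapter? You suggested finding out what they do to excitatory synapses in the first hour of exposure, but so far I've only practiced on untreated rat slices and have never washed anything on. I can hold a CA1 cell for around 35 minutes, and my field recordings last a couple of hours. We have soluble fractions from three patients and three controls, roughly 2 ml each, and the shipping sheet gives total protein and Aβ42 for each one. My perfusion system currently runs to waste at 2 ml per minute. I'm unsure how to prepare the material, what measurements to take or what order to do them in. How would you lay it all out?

Start with fields, since your patches won't last the hour, and recirculate, since running to waste takes 120 ml.

1. Thaw once on ice, aliquot into low-binding tubes and store at −80°C. Check the buffer, dialyzing against ACSF if necessary.
2. Build an oxygenated 10 ml loop and practice buffer-only additions until responses stay within 10%.
3. Pilot 1:100, matching total protein across donors. That allows about 20 runs each.
4. Record 20 minutes of baseline and 60 of exposure, tracking slope, fiber volley and 50 ms paired-pulse ratio. Then induce LTP, which may suffer even without baseline changes.
5. Interleave about five slices per donor, blinded, treating donors as your replicates.
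6. Reserve half the material for Aβ immunodepletion versus mock depletion, and miniature EPSCs in preincubated slices.

If the ratio holds, check with FM1-43 imaging before excluding altered release. Aβ might mask an increase by desensitizing AMPA receptors, though this is uncertain and may not apply to extracts.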